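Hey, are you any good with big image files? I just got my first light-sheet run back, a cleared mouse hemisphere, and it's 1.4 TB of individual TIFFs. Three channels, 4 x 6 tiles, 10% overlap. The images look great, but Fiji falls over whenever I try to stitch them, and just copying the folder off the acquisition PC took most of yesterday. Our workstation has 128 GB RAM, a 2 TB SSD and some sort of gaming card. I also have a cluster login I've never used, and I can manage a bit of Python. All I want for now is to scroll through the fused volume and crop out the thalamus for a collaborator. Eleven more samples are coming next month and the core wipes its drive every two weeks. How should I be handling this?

Use BigStitcher in Fiji, which loads data as needed. Import the tiles with their 10% overlap and resave as compressed, multiresolution N5 or HDF5, reading from an external drive because your SSD may not hold both copies. Give Fiji about 100 GB RAM, align one channel at 4x downsampling, and apply that to all three.

You can then scroll through in BigDataViewer without fusing everything. Draw a bounding box around the thalamus and export just that at full resolution, including the voxel size.

Storage is the urgent part, since twelve samples total about 17 TB raw. Request around 50 TB from the cluster now, plus backup, and ask about Globus transfers straight from the core. Verify each copy before the wipe, and use BigStitcher-Spark there for the remaining samples.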